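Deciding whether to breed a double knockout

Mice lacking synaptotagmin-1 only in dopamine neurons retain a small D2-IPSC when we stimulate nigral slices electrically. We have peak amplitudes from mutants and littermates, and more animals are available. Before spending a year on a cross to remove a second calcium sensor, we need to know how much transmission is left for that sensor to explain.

Base this decision on current that resists UK14,304. The electrode also excites norepinephrine axons, whose transmitter activates D2 receptors. Their input is minor in controls but can supply about half the mutant current, and a second dopamine neuron deletion would leave it intact.

1. Record both genotypes with AMPA, NMDA, GABA-A and GABA-B receptors blocked to isolate the IPSC. Stimulate once a minute and average three stable peaks (B).
2. Apply 1 µM UK14,304 for about eight minutes, because this α2 agonist suppresses release from norepinephrine axons. Average three steady peaks (U).
3. Switch to 1 µM idazoxan for about eight minutes. Recovery toward B separates drug action from rundown.
4. Average within mice, then across them, since animals are the replicates. Calculate 100 × mean U(mutant) / mean U(control), and bootstrap mice for an interval.
5. Plan the cross around that figure, because the B ratio exaggerates the available effect and could leave you underpowered.
6. Check for lingering synaptotagmin-1 before breeding. Persistent protein or incomplete suppression could also explain a remainder.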